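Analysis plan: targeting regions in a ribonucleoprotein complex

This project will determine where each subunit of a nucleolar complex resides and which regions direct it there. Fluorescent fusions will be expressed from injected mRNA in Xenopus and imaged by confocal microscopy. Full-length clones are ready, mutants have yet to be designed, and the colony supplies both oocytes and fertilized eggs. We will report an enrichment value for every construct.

The natural first move is to put everything into stage V–VI oocytes, because their nucleoli are large. However, those nucleoli predate the injection, and a true resident can show no enrichment, probably because its sites are occupied and turn over slowly. Partners can differ: Gar1 and Nhp2 accumulate there, but Dkc1 and Nop10 do not detectably. We will therefore choose the host separately for each subunit.

1. We will identify likely members of a stable, early-assembling core and pilot them in both embryos and oocytes. Dkc1, if included, will start in embryos, where it accumulates. Evidence for other core proteins is thin, so their pilots will decide.

2. Full-length fusions will be tested first, beside a fibrillarin control.

3. Oocytes will receive about 1 ng of mRNA, and nuclei will be isolated under oil after one to three days. If soluble fluorescence hides the nucleoli, additional nuclei will sit in oocyte Ringer's solution for 20 minutes, for viewing only.

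4. Embryos will receive 100–500 pg at the one- or two-cell stage and be imaged about a day later, after gastrulation. This customary starting range will be titrated to the lowest clearly visible dose.

5. Enrichment will be nucleolar divided by nucleoplasmic intensity, both background-subtracted, in unwashed nuclei. Values near or below one indicate none. An intact, nuclear fusion that fails in oocytes while fibrillarin works will be tried in embryos before we change its tag.

6. Mapping will begin only where the full-length protein is enriched. Partner-binding sites and disordered regions will be altered separately, with deletions sparing those sites.

7. Mutants that lose enrichment will be red-tagged and fused to an anti-GFP nanobody. Recruitment by GFP-fibrillarin will show that they can still enter the compartment.

Deletions without an effect will be interpreted cautiously, since endogenous protein may mask a defect.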